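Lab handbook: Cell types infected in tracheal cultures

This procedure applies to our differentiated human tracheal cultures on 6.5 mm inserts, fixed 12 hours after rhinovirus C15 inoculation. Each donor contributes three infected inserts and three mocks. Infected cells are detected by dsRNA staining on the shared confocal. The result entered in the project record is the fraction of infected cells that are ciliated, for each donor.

A quick tuft count would understate this fraction, because infected ciliated cells can lose apical acetylated α-tubulin while remaining FOXJ1-positive.

1. Stain dsRNA, FOXJ1, acetylated α-tubulin and nuclei. Do not substitute CDHR3, which declines during infection.
2. Establish FOXJ1 thresholds from tufted and untufted cells in that donor's mocks, since these show undisturbed staining.
3. Acquire full-depth stacks with spacing no greater than 1 µm. Trace nuclei orthogonally, because dsRNA sometimes forms a peripheral ring with the nucleus displaced upward.
4. **Enter every FOXJ1-positive cell as ciliated, even without cilia.** Describe tubulin separately as apical, dispersed or absent, because infection changes it.
5. Enter clearly tufted FOXJ1-negative cells as ciliated but flagged, since many such cells would suggest FOXJ1 instability. Cells lacking both are non-ciliated. List untraceable cells apart.
6. Divide ciliated infected cells by all scorable infected cells. Repeat using tufts alone to show what that misses.
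7. Compare how often FOXJ1-positive cells lack tufts in infected cells, neighbors and mocks. Immature cells also lack tufts, and outside results are mixed, so confirm an infection-linked excess here.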